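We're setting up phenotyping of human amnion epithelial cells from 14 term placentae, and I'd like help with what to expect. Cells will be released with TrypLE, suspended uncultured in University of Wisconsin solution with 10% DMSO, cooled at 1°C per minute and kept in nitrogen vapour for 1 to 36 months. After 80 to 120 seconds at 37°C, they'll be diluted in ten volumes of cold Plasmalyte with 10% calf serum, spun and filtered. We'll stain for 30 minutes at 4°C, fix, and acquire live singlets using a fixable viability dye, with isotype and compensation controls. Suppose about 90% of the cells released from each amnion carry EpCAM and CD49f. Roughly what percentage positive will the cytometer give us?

Flow cytometry reports the fraction of live single cells that stain above a threshold. Losing cells only changes that fraction if positive and negative cells are lost unequally, and losing antigen only matters if cells become dim enough to cross the gate. EpCAM and CD49f are abundant transmembrane proteins on amnion epithelium, and both generally tolerate TrypLE well. Staining cold limits internalisation, and fixing afterwards means the antibodies meet unfixed epitopes.

The step that could conceivably shift the proportion is freezing, either by removing markers or by preferentially killing epithelial cells. However, cooling at 1°C per minute in 10% DMSO, followed by rapid thawing and dilution, preserves cells well. Freezing injury mainly ruptures membranes, and the viability dye excludes those cells, while intact survivors keep their surface proteins. Selective death would also have to be severe to matter. Starting with 90 positive and 10 negative cells, survival of 60% and 80% respectively would leave 54 and 8, which is still 87% positive. To bring the reading down to 70%, positive cells would need to survive only about a quarter as well as negative ones, and nothing in this protocol suggests that. At nitrogen vapour temperatures, degradation is effectively halted, so 36 months should look much like one month.

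Expect about 90% of live singlets to be positive for EpCAM and CD49f, with the two markers largely on the same cells. As a rough estimate, most of your 14 donors might fall between 85% and 95%, reflecting biological variation and gate placement. Viability and total recovery will probably vary more between vials than marker percentages do, so record those separately. On the plots, you should see one dominant double-positive population well clear of the isotype controls, in essentially the proportion released from the amnion.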